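A worm whose fitted behavioural state flips every few seconds is easily mistaken for a restless worm. The flipping can come from the model. If movement is declared to vary in a Gaussian way, one odd frame can be explained only by a switch of state, and long bouts shatter. In general, whatever a calculation may adjust pays for mistakes in what it may not.

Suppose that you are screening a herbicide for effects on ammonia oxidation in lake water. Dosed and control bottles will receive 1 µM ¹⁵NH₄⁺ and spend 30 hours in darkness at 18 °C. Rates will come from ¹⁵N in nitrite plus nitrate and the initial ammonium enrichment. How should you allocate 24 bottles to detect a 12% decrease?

Before counting replicates, find the imposed quantity, since repetition cannot average away its error.

| Role | Worm tracks | Bottles |
|---|---|---|
| Imposed | Gaussian scatter | Constant enrichment |
| Overlooked | Outliers | Regenerated, unlabelled ammonium |
| Distorted | Bouts too short | Rates too low |
| False finding | Restlessness | Toxicity, if dosing speeds ammonium turnover |

Tracks can simply be refitted, but the bottles need additional measurements.

Twelve replicates per treatment could give a precise, linear 12% decrease that still wouldn't establish inhibition. Decreases that small can disappear when nitrite is labelled instead, probably because they arise from unequal dilution.

Give each treatment six bottles with ¹⁵NH₄⁺ plus unlabelled nitrite, and six with ¹⁵NO₂⁻ plus unlabelled ammonium, at 1 µM each. Sample four times, including zero. In the second set, calculate ammonia oxidation from the production of unlabelled nitrite, allowing for its conversion to nitrate. Use that set's scatter to judge whether more replicates are needed, and flag the herbicide only if that set confirms the decrease.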